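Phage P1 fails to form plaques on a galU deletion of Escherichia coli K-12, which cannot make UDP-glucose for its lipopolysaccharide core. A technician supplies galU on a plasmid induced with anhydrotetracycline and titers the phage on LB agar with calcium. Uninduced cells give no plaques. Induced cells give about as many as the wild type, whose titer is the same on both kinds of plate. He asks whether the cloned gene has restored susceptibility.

The usual approach compares induced with uninduced cells and credits the difference to the gene. Its flaw appears when the inducer is a sugar, because two things then change together.

Plaques require a surface receptor, and building that receptor depends on both enzymes and available sugars. We can therefore write:

gain on induction = gain from gene expression + gain from added sugar.

In a sugar-metabolism mutant, the second term can explain the entire rescue, even with no mapped bypass and no recovery in a bulk polysaccharide assay. Separating the terms then requires testing the empty-vector mutant with the same sugar.

Here the inducer is anhydrotetracycline, which supplies no sugar. Both kinds of plate offer the same nutrients, so the second term drops out and the ordinary comparison holds.

Calculate as usual:

efficiency of plating = titer on the test strain / titer on the wild type on the same medium.

The value rises from below detection to about one on induction. The technician can report that galU restores susceptibility to P1.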